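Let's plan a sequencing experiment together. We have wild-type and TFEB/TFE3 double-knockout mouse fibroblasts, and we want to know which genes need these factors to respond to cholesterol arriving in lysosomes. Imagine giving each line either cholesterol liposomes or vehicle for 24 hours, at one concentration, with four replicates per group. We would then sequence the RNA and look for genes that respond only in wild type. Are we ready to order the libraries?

Think about what that list would contain if the knockout gained no cholesterol. Nearly every responsive gene could appear to depend on TFEB and TFE3, and extra replicates would only make the mistake more convincing.

These knockouts can accumulate less dextran, even well fed, and show no detectable cholesterol increase after liposomes containing an oxidized cholesteryl ester. Not every lab gets the same uptake results, and ordinary cholesterol might behave differently, so we test our own cells with our own liposomes.

At 24 hours, measure total cholesterol per milligram of protein and subtract each line's vehicle value. That is an indirect but usable estimate of load. Run dextran too, but decide on the cholesterol.

If the gains match, our design is fine. If the knockout lags, we try a range of doses and times, pushing its dose higher and pairing each condition with vehicle. Should nothing overlap, we explore another carrier, or load first and deplete afterward. So we run the cholesterol assay this week, and order libraries from samples whose loads match.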